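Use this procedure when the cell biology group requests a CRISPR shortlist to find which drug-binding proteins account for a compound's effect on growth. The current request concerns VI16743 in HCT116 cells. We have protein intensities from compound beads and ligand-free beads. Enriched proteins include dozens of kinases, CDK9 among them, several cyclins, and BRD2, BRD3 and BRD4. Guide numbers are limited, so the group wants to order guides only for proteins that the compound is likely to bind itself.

1. Keep BRD2, BRD3 and BRD4 on the shortlist as putative direct binders. Discarding them as CDK9 passengers would leave plausible targets untested. VI16743 is one of several structurally unrelated kinase inhibitors whose beads enrich all three, and bromodomain pockets can bind ligands without a recognizable acetyl-lysine mimic.

2. Give each gene its own guides, because CDK9 cannot stand in for them. It binds broad-spectrum beads independently, and BRD2 and BRD3 lack BRD4's motif for recruiting it.

3. Mark the entries "indirect capture not excluded," since the evidence for this ligand is only enrichment.

4. Before cutting any of them, titrate free compound, a BET inhibitor and a selective CDK9 inhibitor separately. The first shows specificity only. Keep proteins that the BET inhibitor displaces and that remain when CDK9 leaves. Demote those that track CDK9 in its selective titration.

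5. Rank confirmed binders by apparent Kd = free-compound EC50 × (second pulldown intensity / first pulldown intensity), running the second pulldown on vehicle flow-through. This corrects for depletion, which would otherwise distort the ranking.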